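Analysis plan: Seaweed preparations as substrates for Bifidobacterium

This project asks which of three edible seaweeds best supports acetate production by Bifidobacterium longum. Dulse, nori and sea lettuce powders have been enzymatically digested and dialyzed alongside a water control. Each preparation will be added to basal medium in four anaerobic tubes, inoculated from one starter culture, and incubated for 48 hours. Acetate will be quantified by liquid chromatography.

The primary outcome will be each tube's acetate change from inoculation, less the mean change in control tubes. We will therefore sample all tubes as soon as they are inoculated, spin out the cells and freeze the liquid. Every seaweed will have its own reported baseline.

Dialyzed material may still contribute acetate, which a comparison of 48-hour values would misattribute to the bacterium, even if the concentration had fallen. Whether these seaweeds retain any is unknown, so we will also assay the uninoculated preparations. Results will be described as net changes.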